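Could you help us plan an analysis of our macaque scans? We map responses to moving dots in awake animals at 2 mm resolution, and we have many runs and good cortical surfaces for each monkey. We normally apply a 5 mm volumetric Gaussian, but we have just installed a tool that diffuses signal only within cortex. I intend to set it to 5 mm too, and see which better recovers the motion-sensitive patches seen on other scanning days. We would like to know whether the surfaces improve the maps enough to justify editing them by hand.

Start by finding the Gaussian that reduces noise as much as your new tool does, and make that its competitor. Macaque cortex is about as thick as one of your voxels. In idealized terms, a 5 mm kernel pools around 50 voxels in open volume but around 14 in a single layer, leaving nearly twice the noise standard deviation. Your planned test could reward the tool for gentler smoothing, which you could get without editing any surfaces.

To find the match, generate a few hundred volumes of unit-variance white noise on each monkey's grid. Process them with that animal's graph, including any template resampling, because interpolation adds smoothness. At each gray matter voxel, take the variance across outputs and invert it. This gives N, the effective number of voxels pooled. Repeat with progressively narrower Gaussians until the median N agrees. The match rests on theory, and real noise is spatially correlated, so also compare residual variance from your actual model fits.

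Next, add a condition with no smoothing and a range for each method, perhaps 2, 3, 5 and 7 mm, calculating N for all of them. Keep the reference days entirely separate from the runs you score.

Then draw Dice, correlation and absolute error as functions of N. If the tool does better than the Gaussian at the same N, you have evidence that the surfaces help. If their curves coincide, a smaller Gaussian buys the same agreement. If neither improves on unsmoothed maps, describe the better one as less harmful to agreement in these data.

Finally, tabulate between-run reliability and the proportion of active voxels in gray matter separately. Either may matter to you, but maps can become more repeatable without becoming more accurate. Surfaces probably help most at finer resolution, and I cannot predict their value at yours without these controls.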